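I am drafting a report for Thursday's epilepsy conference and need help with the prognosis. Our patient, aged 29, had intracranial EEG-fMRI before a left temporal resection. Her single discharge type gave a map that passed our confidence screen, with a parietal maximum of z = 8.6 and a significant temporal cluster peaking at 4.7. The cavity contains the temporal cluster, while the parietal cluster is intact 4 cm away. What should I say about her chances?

Write: "The dominant cluster was spared and a secondary cluster resected, so this map is indeterminate for outcome." Implanted contacts weaken surrounding signal, and her true focus could therefore have produced the smaller response. Even at 4 cm, a spared maximum suggests failure only when surgery removed no significant cluster. Avoid calling the result favourable, though. Before Thursday, see whether the temporal cluster lies beside contacts and persists at other thresholds. Evidence here is limited and inconsistent across centres, so also review how similar patients of yours have fared.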